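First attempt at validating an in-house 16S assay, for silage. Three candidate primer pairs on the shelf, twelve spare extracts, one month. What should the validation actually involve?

It should show that the assay detects the organisms that matter, gets known proportions roughly right and gives the same answer twice. I'd spend half the month choosing a primer pair and half testing it. Book sequencing now, as turnaround will be your main constraint.

1. Write down pass criteria first. Reasonable starting points are every mock member detected, most within twofold of expected, replicate Bray-Curtis dissimilarity below about 0.1, and at least 10,000 bacterial reads per sample.

2. In the first few days, check each pair in SILVA TestPrime for coverage of lactic acid bacteria, clostridia, enterobacteria, Bacillus and acetic acid bacteria. If you also use weighted primer scores, compare them with plain mismatch counts, which may track sequencing better. Test predicted gaps before rejecting a pair: read share depends on the competing templates, so a poorly covered group can even come out too high. Check chloroplast and mitochondrial matches too, since plant DNA can swamp fresh or early silage. Order DNA and whole-cell mock communities.

3. During week one, try an annealing gradient of about 50 to 60°C, with 1 to 10 ng of template and 25 cycles. Compare neat and tenfold diluted extracts. Stronger amplification after dilution means inhibition.

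4. In week two, sequence all twelve extracts, duplicate DNA mocks and a PCR blank with each pair, making 45 libraries. If you can, run qPCR on the same extracts for total bacteria, lactic acid bacteria and any flagged group. Compare read shares with qPCR shares for excesses as well as deficits, remembering that qPCR has its own biases. Use the same pipeline and database throughout, then choose on mock accuracy, qPCR agreement, plant read fraction and recovery of key groups.

5. In week three, test the winner on three contrasting extracts in triplicate on two days, ideally with a second operator. Add a tenfold dilution series to find the lowest reliable input. Extract the whole-cell mock, a blank and replicates of one silage too, because existing extracts can't reveal lysis bias.

6. Use week four to analyse, fix the protocol and record performance against your criteria. State that results are relative abundances, generally at genus level, and include DNA from dead cells.

If only one run fits, include the replicates and extraction controls for your best two pairs. If all three pairs yield mostly plant reads, try PNA blockers. Aliquot the extracts on day one, reserving some as controls for future batches.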